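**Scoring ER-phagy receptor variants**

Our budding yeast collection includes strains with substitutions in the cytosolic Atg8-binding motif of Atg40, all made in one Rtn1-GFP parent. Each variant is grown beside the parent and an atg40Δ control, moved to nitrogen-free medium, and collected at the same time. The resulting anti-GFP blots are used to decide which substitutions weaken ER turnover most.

Rank the variants by ordinary GFP cleavage.

1. Check the treatment. Cleavage can understate ER-phagy when cultures receive DTT, which can inhibit vacuolar proteases. These strains are all simply starved and differ only in a receptor's cytosolic motif, so that concern does not apply.
2. Measure both bands below saturation, because clipped signals distort ratios.
3. Divide free GFP by the sum of free and full-length signal, which cancels loading differences.
4. Compare replicate values with the parent and atg40Δ, which define normal and absent receptor activity. Lower fractions indicate weaker ER-phagy.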